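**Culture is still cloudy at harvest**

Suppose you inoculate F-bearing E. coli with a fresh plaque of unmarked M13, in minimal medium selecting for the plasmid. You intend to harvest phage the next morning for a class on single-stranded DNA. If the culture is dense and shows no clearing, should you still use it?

Cloudy cultures arise because M13 leaves cells without lysing them, so infected bacteria keep dividing as phage accumulates.

Healthy growth can conceal phage loss when cultures are diluted repeatedly without fresh hosts. Yours is a single overnight preparation from a fresh plaque, so that concern doesn't apply and no additional host cells are needed.

Pellet the bacteria, transfer the supernatant to a clean tube and spin it again. Titre it as usual if you need the yield, then proceed with phage precipitation and DNA extraction.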